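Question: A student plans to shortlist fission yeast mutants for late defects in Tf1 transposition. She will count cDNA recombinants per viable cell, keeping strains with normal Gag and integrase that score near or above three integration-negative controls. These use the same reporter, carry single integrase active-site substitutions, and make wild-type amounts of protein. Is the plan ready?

Model answer: The threshold rests on disabled controls, which mislead if they have lost more than the intended function. A binding-pocket mutation in the kinase Fes, for example, also disturbs an activating surface, possibly exaggerating the importance of binding.

With Tf1, the danger is losing the integrase protein, which aids recombination without catalysis. A frameshift does this, lowering the baseline from about 67% of wild type to about 45% and letting earlier defects through.

Her controls, however, retain normal amounts of integrase. They receive its noncatalytic help just as a host blocked only at integration would, so the comparison is fair. She should run the experiment as planned.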